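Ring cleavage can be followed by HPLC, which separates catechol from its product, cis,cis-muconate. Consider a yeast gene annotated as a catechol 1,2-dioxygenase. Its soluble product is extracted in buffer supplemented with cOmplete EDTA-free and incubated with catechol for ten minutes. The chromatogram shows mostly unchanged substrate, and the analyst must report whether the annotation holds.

Chromatography cannot reveal activity already lost during extraction. This protease inhibitor blend can suppress such an enzyme almost completely, although how widely that applies is unknown. Before questioning annotation or iron content, prepare parallel extracts from fresh cells with and without the blend, excluding EDTA. Begin incubations at once, since stored or frozen extracts can also fail. Reintroduce the blend to an untreated portion at its former concentration and contact time. Muconate production that exceeds the empty-vector background without the blend, and drops on its return, demonstrates a functional enzyme.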